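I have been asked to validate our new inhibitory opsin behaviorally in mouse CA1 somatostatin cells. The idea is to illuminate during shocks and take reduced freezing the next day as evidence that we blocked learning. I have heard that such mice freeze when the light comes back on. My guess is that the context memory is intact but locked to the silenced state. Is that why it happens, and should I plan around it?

I should plan around the effect, since silencing these cells during shocks does leave a fear association that renewed silencing brings out. My explanation is only a possibility. The silencing might serve as a cue, as a tone would, with no context memory behind it. Either way, low laser-off freezing cannot certify blocked learning.

Not every lab gets the same result, so I need to see it on our rig. A day after training, I will run 5 minutes off, 3 on and 2 off at the training light settings, in both the conditioning box and an unfamiliar one, with order counterbalanced. Minutes four and five will be my baseline. Freezing in the unfamiliar box may reach only 15%, or even half that, so I need fluorophore-only mice, opsin mice shocked without light, and a pre-training check of 3 minutes off and 3 on.

If either box shows a reversible rise confined to light-trained opsin mice, my validation report will say "stored fear association" and make no claim about an intact context memory.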